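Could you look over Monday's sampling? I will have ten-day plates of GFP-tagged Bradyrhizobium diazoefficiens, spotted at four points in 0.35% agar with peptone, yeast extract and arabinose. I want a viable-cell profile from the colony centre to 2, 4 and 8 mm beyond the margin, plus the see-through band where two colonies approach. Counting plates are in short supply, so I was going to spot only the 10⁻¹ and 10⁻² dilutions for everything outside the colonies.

Dilute the see-through samples from 10⁻² all the way to 10⁻⁶, and take turbid ones to 10⁻⁸. The 4 mm position is likely to contain around 10⁷ CFU/ml and the band around 10⁸, so your planned drops would be confluent. Reasoning from broth turbidity and a steep decline suggests only 10⁵ outside the margin, about a hundredth of the likely value. It overlooks cells hidden in the agar's haze and cells apparently swimming ahead.

Save plates by processing one pilot dish and narrowing the range afterwards. My figures are approximate and based on a single strain. They do not predict your 8 mm count, so keep adding distances until you reach the detection limit.

Sample towards the centre, with an uninoculated dish as your blank. Suspend each 100 µl of agar in 900 µl of diluent, then vortex for 30 seconds, shake for 10 minutes and vortex again. Grow triplicate 20 µl drops for about five days. Multiply the mean count by 50 and by the full dilution factor, including the initial suspension, to obtain CFU/ml.

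If a count seems implausible, look for GFP cells in that agar before discarding it.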